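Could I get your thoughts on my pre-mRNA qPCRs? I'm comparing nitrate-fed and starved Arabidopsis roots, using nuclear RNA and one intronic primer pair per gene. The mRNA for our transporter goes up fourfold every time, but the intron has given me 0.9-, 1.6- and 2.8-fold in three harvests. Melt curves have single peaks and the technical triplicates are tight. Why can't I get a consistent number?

My best bet is harvest timing. Nitrate can induce transcription within minutes, often transiently, so the intron may rise and fall while the mRNA stays high. Your triplicates and melts suggest the variation arises before the qPCR.

1. You may be sampling different parts of a pulse. Stagger treatments so that each sample gets identical exposure, work at the same point in the light cycle, and freeze roots within a minute.

2. Genomic DNA may be compressing the ratio. It gives the same melt peak as pre-mRNA and is abundant in nuclear preps. Repeat the DNase treatment unless each no-RT control is at least five cycles later than its sample.

3. Nuclear recovery may vary. Process fed and starved roots side by side, keep everything cold, and normalise to introns of two stable genes, such as PP2AA3 and UBC21. Mature reference mRNAs partly track cytoplasmic carryover.

4. The starved signal may be too low for a reliable denominator, particularly beyond Cq 32. Use more RNA and prime with random hexamers, since oligo(dT) misses most nascent transcripts.

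First, rerun all six RNAs in one RT batch, with no-RT controls, reference introns and a second intronic pair for the transporter. Early no-RT signal identifies DNA, convergence after renormalising points to recovery, and disagreement between pairs suggests a primer or intron-specific effect. Check the raw Cqs too, because if the starved samples are the ones moving, your starvation may be uneven.

If the spread survives, collect at 0, 10, 20, 40, 60 and 120 minutes in three independent experiments and compare the whole curves. I would use DNase-treated total RNA, which usually contains enough pre-mRNA and removes the nuclear isolation as a variable. Include a KCl control if you feed with potassium nitrate. Should the intron stay nearly flat while the mRNA climbs, test for mRNA stabilisation.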